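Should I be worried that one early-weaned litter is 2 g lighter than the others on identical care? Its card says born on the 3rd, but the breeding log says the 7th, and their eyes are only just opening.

Yes, enough to act today, because they are probably four days younger than the card says. Mouse pups' eyes open at about P12 to P14, and four days' growth would account for roughly 2 g, so both signs favor the 7th. That would mean they were weaned four days earlier than intended, possibly before they could feed themselves.

Check now that they are warm, active and hydrated, and tell the vet or animal care staff. If the dam is available and they have only been apart a day or two, return them and watch that she nurses, or ask about a foster dam. Otherwise, put the cage half on a heat pad, provide wet mash and complete diet gel on the floor, and ask about milk replacer. Weigh them daily. Pups that are cold, limp or losing weight need the vet immediately.

To settle the date, look at the pairing or plug date, the dam's previous litter, and the cage checks between the 3rd and the 7th. If the 3rd holds up, they are developmentally delayed, most likely from a large litter or poor milk supply, and need the same support.

If the 7th is right, exclude them from the planned group, since any age-timed procedures were off too, and report the deviation. In future, check card against log and set a minimum weight before weaning.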